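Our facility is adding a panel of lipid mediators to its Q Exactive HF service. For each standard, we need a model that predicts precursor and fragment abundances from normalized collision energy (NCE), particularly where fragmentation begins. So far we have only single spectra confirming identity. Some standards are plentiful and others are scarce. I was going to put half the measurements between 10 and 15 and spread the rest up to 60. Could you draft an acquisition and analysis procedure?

First establish where changing the setting starts to change the spectrum. For mediators on an HF, relative intensities are often constant below roughly NCE 18. Half your measurements could be duplicates, forming a flat shelf that smooth models describe badly.

Test each standard with repeated scans at 10, 18 and 20. Agreement between 10 and 18, within replicate scatter, means nothing is needed between them. A difference means lower points are worthwhile. Agreement through 20 means the edge lies higher. Evidence for the value 18 is limited to one instrument and compound family, so repeat this test for new masses, charges or instruments.

Next, allocate the settings. For scarce standards with an edge near 18, use 10, 18, 20, 22, 24, 27, 32 and 40. For plentiful ones, cover 10 to 60 in unit steps with about 15 to 20 scans each. Extract ions with a 5 ppm tolerance and normalize them to each scan's summed intensity.

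Model every ion separately, omitting settings below the edge:

I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

In this log-normal function, E is NCE, while s, δ, μ and σ govern height, shift, position and width. Require σ > 0 and E+δ > 0. Supply more than four distinct energies, remembering that the entire shelf is worth one. Start bounded Levenberg-Marquardt fits from a grid of initial guesses and select the lowest Akaike information criterion.

Then graph residuals against energy, watching for systematic errors at either extreme. With dense sampling, expect them below 0.1 and often below about 0.03.

Finally, store each edge with its model and issue predictions only above it. Mark a crossover as unresolved whenever the fragment already exceeds the precursor on the shelf. Where users need one energy for several fragments, give them the maximum of the product of those fitted curves.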